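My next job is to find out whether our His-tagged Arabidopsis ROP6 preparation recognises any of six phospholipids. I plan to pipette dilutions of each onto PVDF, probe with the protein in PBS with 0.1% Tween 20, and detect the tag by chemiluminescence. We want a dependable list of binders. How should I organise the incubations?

My habit would be to block and then add protein for an hour, but that can leave lipid spots faint, erratic or absent. One slightly longer step with blocker and protein together gives clearer, more repeatable spots, though the extra time may contribute. So I'll make fresh 3% BSA in my buffer, mix in ROP6 at 1–5 µg/mL, and put the dried membrane straight in. It will rock for 1.5 hours at room temperature before washes and antibodies. Any new binder goes on my list once liposome sedimentation confirms it.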